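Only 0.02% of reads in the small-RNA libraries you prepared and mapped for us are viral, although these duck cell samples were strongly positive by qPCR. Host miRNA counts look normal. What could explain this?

Most likely the result is real. Duck cells rely mainly on interferon and may make few viral siRNAs, while qPCR detects long RNAs that these libraries exclude. Normal miRNA counts argue against a failed prep.

The quickest check is to plot viral reads by length and strand against mocks. A 22-nt peak on both strands suggests low-level dicing, while a broad, one-sided spread suggests degradation.

A mismatched reference could also lose reads, so remap to your stock's sequence, including all segments and allowing one or two mismatches. Standard ligation also misses triphosphorylated RNAs, which treating leftover RNA with 5' polyphosphatase would recover.

If neither helps, enrich Argonaute-bound RNA from fresh cells with TraPR. Still, 0.02% of 20 million reads is 4,000, enough for a useful profile.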